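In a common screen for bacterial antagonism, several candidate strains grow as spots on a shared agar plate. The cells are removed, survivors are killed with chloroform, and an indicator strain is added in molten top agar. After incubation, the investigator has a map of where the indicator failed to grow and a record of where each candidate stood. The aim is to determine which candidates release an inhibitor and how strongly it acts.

An inhibitor has two ways to move in this assay: by diffusing through the gel and by traveling with the liquid overlay. Poor penetration limits the first but can leave material exposed to the second. Hence a barely diffusing peptide may clear its original spot and also produce streaks and faraway islands.

Three rules follow. First, real activity need not be round. Mark the spots beforehand, note the direction of pouring, and survey the whole lawn, logging spot clearing, streaks, and islands separately.

Second, and most important, proximity cannot establish origin. Treat any candidate crossed by a streak as unresolved. Repeat with one candidate per plate and a plate with none, including every candidate when the source is doubtful. Require the inhibition to return, though its form may differ.

Third, area partly reflects flow. Compare potency by serial dilution in broth, with a solvent control.

The evidence covers few peptides and establishes no safe spacing. Check the explanation by pouring replicates from another side and seeing whether the streaks change course.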